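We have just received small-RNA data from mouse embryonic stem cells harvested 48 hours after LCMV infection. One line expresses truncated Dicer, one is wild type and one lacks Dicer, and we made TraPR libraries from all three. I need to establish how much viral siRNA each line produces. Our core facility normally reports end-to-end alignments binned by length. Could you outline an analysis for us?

Many small RNAs from LCMV 5′ ends begin with a G that the genome does not encode, and they can form without Dicer. TraPR retains them, and their lengths trail upward from 20 nt into the siRNA range. Your facility's bins could therefore mix them with Dicer products while hiding the identifying base.

Rerun the 18–32-nt reads in STAR against host plus full-length virus. Choose local mode, at least 16 matched bases, a mismatch fraction of at most 0.1, no splicing and length-scaled thresholds of zero. Count each multimapper once. Accept up to three clipped bases as part of the read's length.

Mark reads starting with the added G at any of the four segment ends. Look for a final C in reverse-strand records, and verify that your reference does not already contain the base. Preserve the remaining terminal reads, which are rich in likely siRNAs.

Express marked and unmarked 21–23-nt reads separately per million host miRNA reads. How much this separation matters is not established, so compare their sum too. Your knockout loses most miRNAs, making that denominator unsuitable there; use it to see whether marked reads persist while any 22-nt peak disappears.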